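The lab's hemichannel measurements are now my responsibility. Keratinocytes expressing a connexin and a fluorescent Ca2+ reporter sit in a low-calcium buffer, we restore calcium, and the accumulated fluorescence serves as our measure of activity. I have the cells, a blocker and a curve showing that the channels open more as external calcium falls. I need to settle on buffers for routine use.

First I must choose a starting Ca2+ that preserves the delayed wave, beginning with 60 µM for 15 minutes at room temperature. The gating curve tempts me to go lower, but it describes only the channels, and the reporter sees the whole cell. Restoring Ca2+ gives a quick spike and then a broad wave, cresting after 2–3 minutes, on which most of the area depends. At 20 µM that wave can vanish and take much of my sensitivity with it.

Depleted internal stores might explain this, although that is unproven. The evidence for the cutoff is also slim, so I will try several starting levels with and without blocker and adopt the one with the clearest separation.

For each fresh culture, I will record 20 seconds of baseline, ten minutes in 2 mM Ca2+, and a final response to about 0.4 µM ionomycin. My index is the mean rise over baseline, divided by the peak ionomycin rise and integrated over those ten minutes. If unblocked cells lack the wave, I will check both buffers before blaming the channels.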